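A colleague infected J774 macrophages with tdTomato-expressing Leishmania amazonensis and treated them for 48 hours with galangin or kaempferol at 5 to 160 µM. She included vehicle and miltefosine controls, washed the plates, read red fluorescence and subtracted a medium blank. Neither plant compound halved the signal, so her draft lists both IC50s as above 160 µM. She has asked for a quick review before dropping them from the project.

Neither compound should be dropped until stained amastigotes have been counted. Both are flavonol aglycones, which can add red-channel background in macrophage cultures at tens of micromolar, despite fluorescing mainly green. That light passes for surviving parasites and can hide an entire dose response. Her wash and blank may not have removed it. Spectral overlap from compound retained by cells is the likely cause, though this is unproven.

She should repeat the experiment as follows.

1. Choose the endpoint from an untreated time course. Forty-eight hours of treatment is reasonable, but signal can fade after the second day of infection.
2. Infect and treat chamber slides alongside the plates, covering every dose and control.
3. Fix the slides, stain with Giemsa or Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion.
4. Multiply the percentage of macrophages infected by the mean amastigotes per infected macrophage to get the infection index. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit the IC50 by nonlinear regression. This is the value to report.
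5. Read washed, treated, uninfected macrophages at every concentration. Flag doses where background exceeds vehicle variation or infected-well signal climbs with dose. Evidence on thresholds is thin, so she needs her own for each compound.
6. At unflagged doses, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a fluorescence IC50 only if those doses bracket 50% inhibition. Subtracting matched cell blanks might rescue other doses, but only counts can confirm that.
7. Check that both readouts agree for miltefosine. Agreement validates the reporter without clearing either flavonol.
8. Measure macrophage toxicity over the same exposure and report selectivity as CC50/IC50, where CC50 is the concentration that halves host viability. A ratio near or below 1 means parasite loss may reflect host damage.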